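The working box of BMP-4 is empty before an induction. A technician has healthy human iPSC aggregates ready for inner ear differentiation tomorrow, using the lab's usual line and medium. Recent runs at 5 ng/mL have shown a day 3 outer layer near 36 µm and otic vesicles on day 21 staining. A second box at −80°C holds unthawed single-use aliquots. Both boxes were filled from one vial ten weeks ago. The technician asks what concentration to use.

Use 5 ng/mL and proceed on schedule.

Replacement BMP-4 causes trouble when it comes from another lot or supplier. Equal masses can then have very different activity, with anecdotal dose differences of up to sixteenfold. That situation calls for testing 0 to 20 ng/mL and adopting whichever dose brings the day 3 outer epithelium closest to 36 µm.

Here, both boxes came from one vial. The tubes have been stored properly and are well within their six months, so the existing calibration applies and a new titration is unnecessary.

1. Thaw one concentrated aliquot on day 0, and discard what is left after use.
2. Transfer the two-day-old aggregates, seeded at 3,500 cells each, into E6 containing 2% Matrigel, 10 µM SB431542, 4 ng/mL FGF-2 and 5 ng/mL BMP-4.
3. Take the routine brightfield pictures of about ten aggregates on day 3. Later pictures may be too dense to interpret.
4. Read the outer layer at three sites on each, average within aggregates, and then average across them. Expect about 36 µm, give or take 6 µm, treating that range as guidance. A much thinner layer suggests excess BMP-4 and a much thicker one suggests a shortage, so check the dilution if either appears.
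5. Perform the normal staining near day 21 for CDH1, TFAP2A, SOX10, SOX2 and SIX1. Thickness has a mixed record between laboratories, and this checks that it continues to predict otic tissue in yours.
6. If the run continues to about day 65, stain for MYO7A-positive hair cells. Exclude vesicles that express TTR and lack SOX10 from otic counts, since they are ependymal.

Enter the box change in the batch record under the existing lot and dose. Count the six-month replacement date from when the aliquots were prepared, and allow time to calibrate the next preparation before then.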